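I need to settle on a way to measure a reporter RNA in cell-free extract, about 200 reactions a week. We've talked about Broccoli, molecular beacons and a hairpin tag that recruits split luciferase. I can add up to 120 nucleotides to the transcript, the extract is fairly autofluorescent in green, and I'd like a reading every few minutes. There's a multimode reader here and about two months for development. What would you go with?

I would use a molecular beacon with a far-red dye. It avoids your green background, needs no protein purification, and should be working well within two months. At 200 small reactions a week, the cost per well is modest.

Order it with a 2'-O-methyl RNA backbone, because DNA beacons can be degraded in extract and direct RNase H to cut your transcript. Cy5 or ATTO 647N with a matched dark quencher, a loop of 18 to 22 nucleotides and a five-base-pair stem is a good starting design. Put an unstructured target with short spacers in the 3' UTR, ahead of the terminator. Check the predicted fold of the whole transcript and test two or three targets, since accessibility is the usual difficulty.

Start with 10 microlitre reactions in a sealed black 384-well plate, reading every three minutes. Try 200 nM to 1 micromolar beacon, keeping it above your peak RNA concentration so that saturation doesn't masquerade as a plateau. Include no-template and untagged controls, and calibrate with purified transcript spiked into each extract batch. Allow three weeks for synthesis and cloning, two for screening, and the rest for validation. Check one time course by RT-qPCR, because beacons can lag behind rapid changes and stay bound to decay fragments.

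Broccoli is cheaper and fits your length limit, but I would only choose it if your RNA is abundant enough to clear the background. Spiking purified Broccoli RNA and DFHBI-1T into extract would settle that in an afternoon. If beacons open nonspecifically in your extract, a red aptamer system such as Pepper with HBC620 would be my fallback.

Split luciferase becomes attractive if the RNA is too scarce for fluorescence, around low nanomolar or below. It means preparing and balancing two fusion proteins and managing substrate decay, which is a lot for your schedule unless you already have the reagents. If you go that way, copy an established rigid tag with its spacer unchanged, since an extra half helical turn between the hairpins can point the luciferase halves apart and abolish the signal.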